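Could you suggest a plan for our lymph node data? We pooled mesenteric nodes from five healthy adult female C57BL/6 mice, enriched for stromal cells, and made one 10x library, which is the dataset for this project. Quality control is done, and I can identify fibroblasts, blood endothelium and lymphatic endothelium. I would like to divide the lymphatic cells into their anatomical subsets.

Reselect variable genes within the lymphatic cells, so that PCA captures differences among them. Apply your normal exclusions, then scale, run PCA, cluster and annotate by coherent marker sets.

When separately prepared libraries are combined, genes such as Cmss1 and Cdk8 can be elevated throughout one of them and split cells by origin, which calls for checking shared shifts across cell types. All your cells come from the same library, so that split cannot occur and there is no such comparison to make. Go ahead with the standard workflow.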